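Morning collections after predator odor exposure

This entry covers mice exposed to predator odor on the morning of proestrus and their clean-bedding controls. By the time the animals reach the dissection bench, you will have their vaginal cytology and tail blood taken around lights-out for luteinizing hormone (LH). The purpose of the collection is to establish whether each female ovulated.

The stressor comes hours before the expected surge, so ovulation may have shifted. Oocytes released early can leave the ampulla before dissection, even in a mouse with flat evening LH.

1. Remove both oviducts with ovary and uterine tip 16 to 17 hours after the expected LH peak. Keeping them intact prevents oocyte loss.
2. Check that controls have swollen ampullae containing cumulus-enclosed oocytes, because this validates the collection time.
3. Puncture swollen ampullae in buffered saline under a dissecting microscope, and count. These oocytes indicate roughly normal timing.
4. If an ampulla is flat or empty, tease open the entire oviduct and record number and position. This step matters most, because downstream oocytes suggest early ovulation that would otherwise be scored as blockade.
5. Enter "no ovulation detected" only after searching both sides completely, and flag damage. Later ovulation remains possible.
6. Tabulate surge status separately, because LH and oocytes can disagree.

Evidence for early ovulation is limited and indirect. Track its frequency here, and confirm timing with earlier collections.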